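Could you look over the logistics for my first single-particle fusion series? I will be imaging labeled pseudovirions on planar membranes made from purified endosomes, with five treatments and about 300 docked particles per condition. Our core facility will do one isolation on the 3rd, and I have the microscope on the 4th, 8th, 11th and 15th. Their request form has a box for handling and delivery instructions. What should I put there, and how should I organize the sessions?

Write "Keep at 4 °C and do not freeze" in that box, and confirm it with the person doing the isolation. A facility may otherwise bank your sample at −80 °C. That can leave you with defective membranes on which particles attach as usual but never fuse, and you would have to start again.

Your bookings all fall inside the two weeks for which chilled endosomes remain usable. Prepare membranes for each visit. On the 4th, verify that they are smooth and establish the fraction of docked particles that fuse. Repeat those checks with vehicle on every later date, since attachment alone proves little. Express each treatment's inhibition as 1 − (treated fraction / same-day vehicle fraction).

Allow for control fusion to slip by around a quarter toward the end. If it does, you will need 400 docked particles to collect the events that 300 gave initially. This estimate has a narrow basis in Lassa pseudovirion work and may differ for your particles, so follow your measured controls and request another isolation if they fall much further.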